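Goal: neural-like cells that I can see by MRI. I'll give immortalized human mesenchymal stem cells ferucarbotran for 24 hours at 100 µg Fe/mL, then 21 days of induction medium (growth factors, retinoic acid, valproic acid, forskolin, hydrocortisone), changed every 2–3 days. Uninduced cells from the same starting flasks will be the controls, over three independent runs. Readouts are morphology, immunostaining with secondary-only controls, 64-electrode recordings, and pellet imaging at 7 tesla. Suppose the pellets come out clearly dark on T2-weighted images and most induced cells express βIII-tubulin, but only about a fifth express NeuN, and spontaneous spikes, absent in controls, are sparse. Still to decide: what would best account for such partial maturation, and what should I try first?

If I ended up with the wrong explanation despite clean controls, where would I have slipped? My first thought is the iron, because comparing induced with uninduced cells cannot show whether labelling held differentiation back. Released iron can cause oxidative stress, and ferucarbotran can affect some mesenchymal differentiation programmes. But to explain this result, it would have to block maturation in most cells while sparing their survival and βIII-tubulin expression. A single 24-hour loading is generally well tolerated, with the iron largely confined to endosomes and ferritin, so I doubt it dominates.

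I could also overread βIII-tubulin. Mesenchymal cells can express it without induction, and forskolin can produce neuron-like shapes, neither of which a secondary-only control addresses. That matters for how I count converted cells: NeuN and spikes are the more demanding evidence, and both suggest that only a minority have progressed far.

My best explanation is therefore incomplete conversion under this protocol. These are mesodermal cells, immortalization works against cell-cycle exit, and three weeks without glial support is short even for human neural progenitors to become reliably active.

I would first keep the labelling and add two to three weeks of maturation, withdrawing mitogens and using a neuronal medium with BDNF and NT-3, with astrocyte support as the next step. I would follow NeuN, MAP2 and tetrodotoxin-sensitive spiking, expecting modest gains, and recheck MRI contrast at the later endpoint. An unlabelled induced well is a cheap addition, but I would expect it to mature about equally poorly.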